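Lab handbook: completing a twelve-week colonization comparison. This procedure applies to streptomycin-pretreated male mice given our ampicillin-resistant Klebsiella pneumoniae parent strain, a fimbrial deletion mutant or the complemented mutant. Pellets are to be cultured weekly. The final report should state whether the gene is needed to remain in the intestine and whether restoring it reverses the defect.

1. Keep every mouse through week twelve, whatever its pellets show. Bacteria in this model can outlast fecal detection by two to three months.
2. Collect fresh feces before euthanasia, so that shedding and carriage can be compared on the same day.
3. Put proximal intestine, ileum, cecum and colon contents into separate weighed tubes. A mutant can survive mainly in the lower gut, and pooling conceals its location.
4. Homogenize, dilute and plate on LB agar with 100 µg/mL ampicillin, matching the fecal cultures. If resistance depends on a plasmid, also select for a chromosomal marker, since plasmid loss imitates clearance.
5. Confirm colony identity, then list CFU per gram, detection limit and fraction of mice positive for each segment. Write "undetected" for blank samples, because small populations can be missed.
6. Report shedding duration, gut load and location individually. A complemented mutant absent from pellets can reach near-parental internal loads, roughly 10 to 100 times the nominal fecal limit. Decide internal rescue from the segment counts.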